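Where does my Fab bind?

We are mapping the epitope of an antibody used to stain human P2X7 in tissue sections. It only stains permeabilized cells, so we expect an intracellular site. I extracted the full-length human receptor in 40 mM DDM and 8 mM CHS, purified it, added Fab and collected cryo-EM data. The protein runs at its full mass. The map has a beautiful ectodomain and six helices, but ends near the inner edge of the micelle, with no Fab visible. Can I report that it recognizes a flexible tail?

That report could label a folded domain as a flexible tail. P2X7 has an ordered cytoplasmic cap, C-cys anchor and ballast, and your map is missing the whole assembly. A Fab attached there could average away with it.

Since your protein is intact, suspect the cholesteryl hemisuccinate first. Your 8 mM suits rat and mouse receptors, but the human one needs about twice as much. A shortage barely changes the ectodomain and helices, so their quality offers no reassurance.

Start again from membranes, using 40 mM DDM and 17 mM CHS. For a 25 mL extraction, weigh out 510 mg DDM and 258 mg CHS Tris salt, and sonicate the stock until dissolved. Ordinary 5:1 and 10:1 premixes contain too little CHS. Keep your later buffers, and add Fab as before.

Then collect a small dataset and use 3D classification to compare the proportion of complete receptors between preparations. Do check, as 17 mM is a working value that has not been optimized. Once the cytoplasmic region appears, look for your Fab.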